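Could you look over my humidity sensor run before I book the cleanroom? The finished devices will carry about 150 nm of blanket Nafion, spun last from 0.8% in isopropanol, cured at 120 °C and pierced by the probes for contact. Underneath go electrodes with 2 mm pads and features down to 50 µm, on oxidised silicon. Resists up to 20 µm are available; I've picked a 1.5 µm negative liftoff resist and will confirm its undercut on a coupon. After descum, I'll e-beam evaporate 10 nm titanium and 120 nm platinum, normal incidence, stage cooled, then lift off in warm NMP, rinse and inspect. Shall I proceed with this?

Your probes will register the impedance between two platinum electrodes, which you want to reflect water uptake in Nafion. That requires cleanly separated metal, an insulating substrate, intact polymer across the gaps and contact with the pads.

Clean separation depends on the metal breaking at the resist edge. Your stack totals 130 nm under a resist height of 1.5 µm, a ratio above eleven to one, and 50 µm features are undemanding. Normal incidence keeps metal off undercut sidewalls, and your coupon will establish that the undercut exists. Platinum evaporation can heat resist enough to deform or harden it, but the layer is modest and the stage is cooled. Descum and titanium take care of adhesion, while the oxide isolates the electrodes from the silicon. Thicker resist would gain you nothing.

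The Nafion goes on after liftoff and inspection, so it never meets NMP or developer and adds nothing to the height the resist must clear. Its 120 °C cure will not harm the metal or oxide. Probes should readily pierce so thin a polymer, and 2 mm pads leave ample room to land again.

The least demonstrated link is the coating itself, since a 0.8% solution may give less than 150 nm in one spin and the film may thin over the electrode edges. However, the sensing current runs through polymer lying in the gaps and touching the electrode sides, so it does not depend on an even covering over each step. Thickness is set by spin speed and number of coats at the final stage, and has no bearing on the lithography you are booking.

Go ahead and book the cleanroom, using the 1.5 µm resist and the sequence you describe.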